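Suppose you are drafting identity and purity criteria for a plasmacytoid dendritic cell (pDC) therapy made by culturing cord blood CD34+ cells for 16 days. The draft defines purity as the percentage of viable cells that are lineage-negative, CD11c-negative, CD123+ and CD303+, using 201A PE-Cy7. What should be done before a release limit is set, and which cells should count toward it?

Compare blocking combinations before setting any limit.

Question 1: Why could the draft pass an impure lot?

Answer: Without thorough blocking, CD123-intermediate cells enter the gate through largely nonspecific CD303 staining. Human IgG plus TruStain FcX takes away nearly all of it, while CD123-high cells stay positive.

Question 2: How is the comparison run?

Answer: Stain aliquots of one lot after no block, the house block, IgG, TruStain, or both. For both, use 2.5 µL each in 50 µL total for 15 minutes at room temperature, and do not wash before staining. Titrate the IgG. Examine CD303 at each CD123 level. If intermediate staining survives, try IgG plus monocyte blocker and check sorted cells for CLEC4C mRNA.

Question 3: What counts if only the intermediate signal disappears?

Answer: Try counting only CD123-high cells that retain CD303. You would have to validate that rule yourself, and it misses a few TLR9-responsive cells and likely precursors. Write the effective block into the release assay, and class cells that lose their signal as CD303-negative.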